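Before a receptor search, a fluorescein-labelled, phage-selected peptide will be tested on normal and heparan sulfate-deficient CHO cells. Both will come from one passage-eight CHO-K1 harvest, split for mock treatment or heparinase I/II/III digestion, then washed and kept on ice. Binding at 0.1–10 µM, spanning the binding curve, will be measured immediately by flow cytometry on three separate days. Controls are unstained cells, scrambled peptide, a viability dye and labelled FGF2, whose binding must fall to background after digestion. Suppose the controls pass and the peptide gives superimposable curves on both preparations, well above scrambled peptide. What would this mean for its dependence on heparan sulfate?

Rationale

The inference depends on whether enzymatic digestion removes the heparan sulfate that this peptide could use. FGF2 recognises particular sulfated sequences, so its loss might in principle leave other domains intact. However, heparinases I, II and III together cleave both highly and sparsely sulfated regions, leaving mainly linkage stubs and short fragments. A peptide that needed the chains would hardly bind those remnants with unchanged affinity and capacity. Replacement of the chains is also unlikely, because the cells are washed, chilled and measured immediately.

A second possibility is that micromolar peptide conceals a contribution. Heparan sulfate often acts as a co-receptor, improving apparent affinity without changing maximal binding, and a single saturating concentration could miss this. Here the concentrations span the binding curve. Loss of a co-receptor should shift that curve to the right, while loss of direct binding sites should lower it. Neither occurs across three days, and the shared harvest excludes the clonal differences that could complicate a comparison with a mutant line.

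The signal could also be dominated by fluorescein sticking to membranes or by uptake into damaged cells, either of which would be indifferent to digestion. Binding well above the scrambled control argues against the label or overall composition being responsible, while viability gating removes permeable cells and the cold suppresses endocytosis.

Finally, CHO-K1 cells retain chondroitin sulfate and sialylated glycans after digestion. These remain possible ligands, alongside proteins and lipids, so the result does not establish that the target is a protein. They are unlikely to hide a substantial heparan sulfate contribution, however, since they would have to compensate almost exactly over a hundredfold concentration range. Identifying the actual partner is the purpose of the subsequent search.

The result would therefore mean, with high confidence, that binding to CHO-K1 cells does not depend appreciably on heparan sulfate under these conditions. Any contribution would be smaller than the assay's variation, and the receptor search can proceed without further controls.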